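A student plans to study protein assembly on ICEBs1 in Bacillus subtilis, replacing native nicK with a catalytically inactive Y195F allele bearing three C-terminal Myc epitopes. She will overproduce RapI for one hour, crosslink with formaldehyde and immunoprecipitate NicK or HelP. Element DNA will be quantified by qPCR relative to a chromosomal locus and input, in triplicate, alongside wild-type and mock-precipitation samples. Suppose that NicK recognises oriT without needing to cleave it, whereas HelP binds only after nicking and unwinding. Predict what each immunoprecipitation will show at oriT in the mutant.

Once RapI accumulates, the element is derepressed, makes NicK and HelP, and excises, none of which requires nicking. Mutant NicK then finds oriT but lacks the tyrosine needed to cut it. The circle stays closed, so unwinding never starts and HelP has nothing to load onto.

During that hour the circle cannot replicate, and dividing cells begin to dilute it. It would have to be almost entirely lost to defeat the assay, which is implausible in roughly one to three doublings. The wild-type element will multiply, but normalising to each strain's own input accounts for that difference. At harvest, mutant NicK should still be binding and rebinding its intact site, where formaldehyde can trap it without the usual covalent link to DNA.

The Myc tag could conceivably hinder NicK or HelP recruitment, but it would have to nearly abolish function to mimic the mutation. That is unlikely for a small, flexible tail. Her wild-type comparison should carry the same tag, as the anti-Myc precipitation requires anyway, and HelP enrichment in that strain would settle the point.

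She should therefore see clear oriT enrichment in the mutant NicK precipitation, although not necessarily at exactly the wild-type level. The HelP precipitation should fall to about mock background, with oriT no more enriched than the chromosomal locus, while the wild type shows enrichment with both. That pattern would indicate that NicK recognises oriT without cleavage, whereas HelP loading depends on nicking.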